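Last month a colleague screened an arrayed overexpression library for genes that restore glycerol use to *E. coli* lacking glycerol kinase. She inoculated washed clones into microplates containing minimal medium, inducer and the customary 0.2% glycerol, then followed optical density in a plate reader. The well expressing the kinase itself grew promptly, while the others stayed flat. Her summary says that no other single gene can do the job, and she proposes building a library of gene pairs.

The flat curves support that conclusion only at 0.2% glycerol, about 22 mM. That amount suits the native kinase. An enzyme recruited from another job may need several times more substrate to sustain growth, even when overproduced. Her positive control restores the efficient route, so it cannot reveal this difficulty.

Before building anything, she should find how much glycerol the wild type tolerates and rerun the existing library across that range, for example at 0.2%, 0.5%, 1% and 2%. Pooling clones would keep the work manageable. Each concentration needs empty-vector wells, and the highest needs an osmotically matched control. She should limit evaporation and read for at least eight days to catch slow growers.

Plasmids from positive wells should go into a fresh host, with growth rate measured against glycerol concentration beside the wild type.

Whether this particular deletion can be rescued that way is uncertain, and the series is a cheap way to find out. More glycerol is unlikely to help if a later step is limiting. If every well stays flat, her summary should list the concentrations covered.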